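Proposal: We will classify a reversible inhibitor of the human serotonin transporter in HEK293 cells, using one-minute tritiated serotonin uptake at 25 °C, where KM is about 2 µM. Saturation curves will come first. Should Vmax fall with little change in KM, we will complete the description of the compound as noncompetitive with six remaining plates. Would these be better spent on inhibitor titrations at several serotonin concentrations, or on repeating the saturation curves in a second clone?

Review: The classification rests on a parameter failing to move, in a protein whose shape depends on how busy it is. Any cycling protein piles up just before its slowest step. Supplying substrate therefore changes which shapes are available, and a ligand that favours the accumulating one becomes more potent.

This transporter rests facing outward, but collects facing inward during uptake because its potassium-bound return is slow. A compound that binds both states and prefers the inward one does lower KM. However, confidence intervals from inhibited uptake can span fivefold, and would probably conceal the decrease in a second clone too. You could report a constant IC50 for a compound that is about three times as potent at high serotonin.

A lower Vmax with a seemingly steady KM does not establish substrate-independent inhibition, so give the plates to the titrations. Run full curves in parallel at 0.1, 2 and 10 µM serotonin, keeping uptake linear and preincubation the same as in the saturation assays. Divide the IC50 at 0.1 µM by that at 10 µM, and report a confidence interval. Pure noncompetitive inhibition predicts 1 and uncompetitive inhibition about 20. If the interval lies between these, describe the result as evidence of mixed binding.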